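A glowing spot 75 nm wide can hide several 25 nm silica beads, even in a super-resolution microscope. Someone counting spots inside a cell will therefore find too few beads, and attribute too much fluorescence to each.

Light scattering makes a related error with purified gene delivery vectors. These can stick together in plain buffer, probably by their envelope sugars, and each cluster registers as one oversized particle. In both cases, the detected object contains more than the unit of interest.

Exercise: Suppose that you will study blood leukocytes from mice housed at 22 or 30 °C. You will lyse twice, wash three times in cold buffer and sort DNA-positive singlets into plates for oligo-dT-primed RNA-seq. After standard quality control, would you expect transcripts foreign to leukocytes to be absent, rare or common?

Solution: A singlet is also just a detected object, and anything unresolved within it joins its signal. The droplet corresponds to the spot or cluster, and the hidden member would be a red cell or reticulocyte, invisible to a nuclear gate. Its globin would be assigned to the leukocyte, so uneven carryover could imitate a temperature response.

Expect them to be common. Although evidence is sparse, roughly four passing wells in ten can contain globin after this preparation, some very heavily, with tiers that suggest co-sorting without proving it. Give every well a score by averaging log(counts per million + 1) over Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Split the distribution at its valleys, keep clear leukocytes with sufficient non-globin reads, and test temperature with tier as a covariate.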